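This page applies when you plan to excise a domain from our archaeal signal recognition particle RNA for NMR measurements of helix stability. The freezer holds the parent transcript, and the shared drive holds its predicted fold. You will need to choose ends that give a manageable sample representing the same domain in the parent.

1. Overlay fragment and parent imino spectra in matched conditions, because predictions cannot verify pairing. Require every domain peak and no newcomers.
2. After a mismatch, try shorter as well as longer fragments. Mouse AS-Uchl1 SINE B2 RNA without magnesium misfolds with 30 nucleotides gone from each end, yet recovers on further 3′ trimming.
3. Adjust each end alone, in small steps. One additional deletion gives that mouse core non-native signals; equal sensitivity here remains an open question.
4. Adopt the fragment once its NOESY, which links neighbouring pairs, matches the parent's.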